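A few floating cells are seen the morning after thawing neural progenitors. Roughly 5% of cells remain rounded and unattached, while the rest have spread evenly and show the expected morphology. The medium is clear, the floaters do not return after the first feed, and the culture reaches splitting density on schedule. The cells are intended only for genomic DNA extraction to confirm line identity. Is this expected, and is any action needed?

Yes, this is expected, and no action is needed. Some cells always die during freezing and thawing, and about 5% floating the next morning is a good recovery for neural progenitors. Clear medium, normal morphology and growth on schedule all point to a healthy culture.

You can harvest for DNA at this split. About a million cells will usually give several micrograms with a standard column kit, far more than STR profiling needs. Wash them once in PBS, then either extract straight away or store the drained pellet at minus 20 or minus 80 °C. If you have cells to spare, freeze a second pellet so that a repeat won't cost you another vial.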